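Antibody ab195352 finds cytoplasmic METTL3 on a blot, where the protein is unfolded, but hardly stains it in fixed cells. Its site is possibly concealed by a partner or a fold, making the protein look too nuclear.

My other reading concerned mouse TMC1, which reaches the cell surface yet takes up little surface label, probably because its reactive lysines are obstructed. Both readouts seem to confuse unreachable with absent.

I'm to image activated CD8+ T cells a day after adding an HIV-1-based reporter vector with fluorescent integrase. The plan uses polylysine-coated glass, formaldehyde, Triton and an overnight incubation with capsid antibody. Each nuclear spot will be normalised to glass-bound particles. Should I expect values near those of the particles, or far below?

This is another probe seeking a protein among its partners, where covered sites go uncounted. Nuclear capsid is my hidden pool, and its CPSF6 coat the obstruction. I suspect low values, easily misread as capsid loss.

CD4+ T cells and SupT1 require PF74 to displace CPSF6, plus methanol, although HeLa-derived cells need only one. CD8+ cells need their own test. I'll try two hours of 15 µM PF74 before fixing and ten minutes of ice-cold methanol after, separately and together, against neither. I'll then minimise the pulse and verify that spot counts match DMSO. The drug can dislodge complexes and open capsids, so it stays out of samples for location, integrity or DNA exposure.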